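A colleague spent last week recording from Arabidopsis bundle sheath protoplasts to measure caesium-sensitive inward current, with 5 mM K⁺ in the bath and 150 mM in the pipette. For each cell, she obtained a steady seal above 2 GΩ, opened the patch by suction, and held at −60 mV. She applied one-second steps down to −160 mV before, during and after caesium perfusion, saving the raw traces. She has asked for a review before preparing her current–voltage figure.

The recording design is sound. The point worth checking in this preparation is the order of sealing and break-in. When Arabidopsis leaf protoplasts open without first making a gigaseal, a sustained negative command often drives an ever larger inward current that ends the recording, and they are better kept at 0 mV while settling and between pulses. Her cells were steadily sealed above 2 GΩ before she opened them. The −60 mV hold can stand, and she can continue with the ordinary analysis.

1. She should inspect access resistance and baseline current across each recording, using the lab's normal acceptance limits. A change in access during perfusion could imitate a blocker effect.

2. She should correct the commands for the liquid junction potential and any appreciable series resistance error, so that the horizontal axis shows membrane voltage.

3. She should average the current over the same late window in every step, such as the final 100 ms, which avoids the capacitive transient.

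4. At each voltage, she should calculate I_sensitive = I_control − I_caesium. Leak that is unchanged by the treatment cancels, so no further leak subtraction is needed.

5. She should compare washout with control. Recovery supports reversible block, whereas a lasting decrease could reflect rundown or incomplete washing.

6. She should divide each difference current by that cell's capacitance, so that large protoplasts do not dominate the average.

7. She should plot mean current density against corrected voltage, showing the spread and stating how many cells and independent preparations contributed.

The legend should give the solutions, caesium concentration, holding potential and junction correction. Because caesium block can itself depend on voltage, she should label the result as caesium-sensitive current and avoid reading its shape as an activation curve. Nothing in her procedure calls for repeating the recordings at a different hold, and further cells can be collected in the same way.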